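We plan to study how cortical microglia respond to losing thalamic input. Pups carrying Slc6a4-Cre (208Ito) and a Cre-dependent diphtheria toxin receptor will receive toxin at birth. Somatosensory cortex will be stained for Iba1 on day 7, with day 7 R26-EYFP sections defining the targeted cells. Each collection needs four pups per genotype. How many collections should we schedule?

The schedule depends on a target list drawn up at one age for a treatment given at another. A label that looks exclusive in a narrow survey often includes other cells elsewhere, and their behaviour is credited to the intended ones. Sorting whole zebrafish larvae with the macrophage reporter mpeg1.1, for instance, also collects other immune cells, whose genes then pass for macrophage genes.

Here the overlooked cells are in cortical layer 6. Microglia gathering around them as they die would be scored as responding to lost thalamic input.

Although recombination is permanent, a negative endpoint reporter does not show that cells were spared. This driver weakly labels layer 6 at birth but not on day 7, and about half its Tbr1-positive neurons are lost, probably by direct killing. Death peaks on days 5–6 and has nearly subsided by day 7.

Schedule a reporter map at birth, then seven daily collections, requiring 28 receptor-cross pups and 28 toxin-treated Cre-negative littermates. Stain each collection for dying cells and microglia, and score every layer separately.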